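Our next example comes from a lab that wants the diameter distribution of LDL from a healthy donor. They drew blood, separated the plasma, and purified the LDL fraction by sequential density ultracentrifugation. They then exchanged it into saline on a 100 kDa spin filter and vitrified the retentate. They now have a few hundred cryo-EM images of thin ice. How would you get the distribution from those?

Most of you would pick the round particles and measure them, and here you would be right. You would worry if whole plasma had gone onto that filter, because retained immunoglobulins, fibrinogen and albumin would obscure LDL even after washing. But this LDL was purified by density first, so the bulk protein was already gone. The filter merely changed the buffer. Go ahead and require distinct LDL when screening, pick the particles, check the picks against some manual annotations, and plot the diameters using your calibrated pixel size.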